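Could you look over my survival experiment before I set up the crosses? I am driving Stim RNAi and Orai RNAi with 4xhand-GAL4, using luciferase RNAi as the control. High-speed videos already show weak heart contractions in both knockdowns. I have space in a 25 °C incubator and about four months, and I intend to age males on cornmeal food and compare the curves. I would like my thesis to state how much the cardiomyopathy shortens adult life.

A straight comparison would blame the heart for deaths that probably begin with damaged wings. The hand gene is also expressed in the wing hearts, and these knockdowns can produce blistered or torn wings that may catch in food. Your luciferase controls will not share that risk, so the deficit could come out about two and a half times too large. The essential change is to age every genotype without wings.

1. Collect adults on the day they eclose and call that day zero. The knockdowns may emerge about a day late.
2. Separate the sexes and record wing damage for each genotype. Keep affected males, since choosing only perfect wings could select for weak knockdown.
3. **On that same day, remove both wings from all flies in the main comparison, including the luciferase controls.** Use fine spring scissors near the hinge under brief CO₂, avoiding the thorax, legs and halteres. Keep anesthesia and handling equal.
4. After recovery, house no more than ten per vial at 25 °C. Every three days, transfer them to fresh food, score deaths and note stuck flies.
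5. Use at least three independent cohorts of about 30 males per genotype, adding more if pilots vary widely.
6. For each cohort, subtract the wingless knockdown Kaplan–Meier median from the wingless control median. Report this deficit.
7. Age winged groups alongside. Their deficit minus the wingless deficit estimates the wing contribution.
8. Repeat with tinC-GAL4, which spares the wings and should roughly match the wingless result. Film those hearts too. If the driver with the milder contraction defect kills sooner, suspect a noncardiac cause.

The size of the inflation rests on sparse evidence in males, so rely on step 7 instead of dividing by 2.5. In your thesis, explain that wing heart failure and trapping are likely but unproven, and that clipping cannot exclude effects in other tissues expressing the driver.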